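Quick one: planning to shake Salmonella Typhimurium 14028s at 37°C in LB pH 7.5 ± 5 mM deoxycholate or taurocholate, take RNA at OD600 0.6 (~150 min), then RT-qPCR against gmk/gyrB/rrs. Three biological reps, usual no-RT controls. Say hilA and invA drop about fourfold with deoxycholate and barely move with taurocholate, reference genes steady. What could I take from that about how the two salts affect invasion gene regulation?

RT-qPCR reports the abundance of hilA and invA transcripts relative to the references, so the question is what could lower both fourfold if deoxycholate had no effect on invasion gene regulation. One candidate is general toxicity, since deoxycholate is a stronger, more membrane-permeant detergent than taurocholate and SPI-1 expression is sensitive to growth state. However, 5 mM is only about 0.2%, far below what stops the growth of this bile-resistant organism. Reaching OD600 0.6 in about 150 minutes indicates healthy growth, and harvesting at matched density removes most of the growth-phase difference. Broad damage would also be expected to disturb gmk and gyrB relative to the stable rrs RNA. Some envelope stress is possible, but sickness severe enough to explain the drop is unlikely unless the deoxycholate cultures lag markedly.

Another candidate is a measurement artefact. Precipitated deoxycholate could add turbidity and cause an early harvest, when SPI-1 expression is lower, but the salt should stay largely soluble at pH 7.5 over this short incubation. Poor RNA recovery or inhibition of reverse transcription would affect the references too. Neither readily explains a shift of about two cycles in both a regulator and its downstream target while three references hold steady.

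The result would therefore support the conclusion that, at 5 mM under these conditions, deoxycholate represses SPI-1 invasion gene expression about fourfold, whereas taurocholate has little or no effect. Repression thus depends on which bile salt is present, and the parallel fall in hilA and invA fits action at or upstream of hilA, for example through HilD. The data would not establish direct sensing or reduced invasion itself. Nor would they attribute the difference to conjugation alone, because taurocholate also carries an extra hydroxyl group; cholate and taurodeoxycholate would separate those two features.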